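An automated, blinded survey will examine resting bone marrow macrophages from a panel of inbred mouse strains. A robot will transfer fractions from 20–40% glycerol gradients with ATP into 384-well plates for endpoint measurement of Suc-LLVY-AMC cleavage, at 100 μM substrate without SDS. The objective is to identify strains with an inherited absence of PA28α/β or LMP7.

Screens ordinarily follow up only weak signals, but that would miss PA28 loss, which barely affects these fractions despite PA28's strong stimulation of purified cores. LMP7 loss weakens the signal without changing core content, though agreement between labs is poor, and other preparations yield similar or markedly higher activity. We will therefore benchmark our plates with blot-verified wild-type and both knockout controls, matched for protein across independent cultures. Activity will flag candidates only where a knockout separates repeatably. Every strain, including those reading normally, will be assigned by PA28 and LMP7 immunoblots.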